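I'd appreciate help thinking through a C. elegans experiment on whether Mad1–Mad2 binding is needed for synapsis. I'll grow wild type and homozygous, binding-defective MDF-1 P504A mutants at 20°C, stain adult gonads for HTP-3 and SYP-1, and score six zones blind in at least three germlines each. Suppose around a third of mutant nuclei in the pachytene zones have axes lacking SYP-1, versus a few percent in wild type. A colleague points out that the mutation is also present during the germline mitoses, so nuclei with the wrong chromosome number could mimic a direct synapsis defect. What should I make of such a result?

HTP-3 marks meiotic chromosome axes, and SYP-1 loads between them as they synapse, so pachytene axes without SYP-1 indicate incomplete synapsis. In mitosis, Mad1–Mad2 binding provides a safeguard that delays anaphase when kinetochores are unattached, but it does not itself segregate chromosomes.

That distinction sets the size of your colleague's concern. An aneuploid nucleus could carry a partnerless axis, but explaining your result would require roughly 30% of nuclei to enter meiosis with the wrong chromosome number. Unstressed worm germ cells at 20°C usually attach their chromosomes correctly without needing a checkpoint delay. Occasional errors could contribute a few nuclei, but are unlikely to supply a third. Missegregation on that scale should also be conspicuous in the images you already plan to collect, as uneven nuclear sizes and micronuclei in the premeiotic zone.

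If the difference is consistent across germlines, I would read it as a real synapsis defect. It supports a requirement for Mad1–Mad2 binding in efficient, complete synapsis, although most nuclei still manage to synapse in the mutant.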